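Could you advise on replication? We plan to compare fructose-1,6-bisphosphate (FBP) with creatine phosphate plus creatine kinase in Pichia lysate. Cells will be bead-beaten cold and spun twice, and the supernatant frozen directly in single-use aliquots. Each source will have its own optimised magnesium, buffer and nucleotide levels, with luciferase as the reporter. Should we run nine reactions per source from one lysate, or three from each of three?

Repeated thawing is the common worry, but single-use aliquots dispose of it.

What I would check before counting replicates is the shared preparation, because one that handicaps a candidate gives a reproducibly misleading ranking. Chemists meet this when a solvent chosen to dissolve one photocatalyst hastens another's decomposition.

In Pichia the handicap comes from gel filtration or dialysis, which probably removes small molecules needed for glycolysis. FBP then loses, apparently even with NAD and phosphate restored, although it can yield about twice as much as its rival in crude lysate. But that requires a desalting step, and your supernatant goes straight into the freezer. Each source also gets its own tuned recipe.

Go ahead with the preparation as planned. Use three independent lysates, with both sources in triplicate and no-template controls in each. Average the triplicates, compare sources within each lysate, and treat the lysate as your unit of replication.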